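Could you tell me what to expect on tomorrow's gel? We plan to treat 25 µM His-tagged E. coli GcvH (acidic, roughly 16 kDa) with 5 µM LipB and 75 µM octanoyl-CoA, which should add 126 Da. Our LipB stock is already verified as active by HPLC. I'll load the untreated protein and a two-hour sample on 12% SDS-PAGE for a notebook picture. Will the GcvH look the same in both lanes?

Most people would first ask whether the enzyme works, but your HPLC check covers that. I would look instead at the assumption that nearly equal masses give equal migration. It is a weak one for small, acidic proteins, which take up SDS poorly and often run where their size says they shouldn't.

Your GcvH is such a protein. If you count on identical lanes, you are likely to dismiss a real difference as a gel fault, and overlook an easy assay.

Expect the octanoylated protein to run distinctly below apo-GcvH, with two bands if conversion is incomplete. You couldn't have deduced that direction, and the mechanism hasn't been established. It is simply how this pair behaves, and at 12% acrylamide an SDS gel shows it better than a native one.

Stop the reaction straight in SDS loading buffer, to 1×. Add a no-enzyme lane and a lane of untreated and endpoint samples mixed together, and adjust the load and run length until that mixture splits cleanly. Going by those controls rather than the ladder, label the faster band octanoyl-GcvH.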